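A behavioural scientist would naturally assume that using every trial best reveals how mice respond to mistakes. Yet engaged mice tend to switch sides after an error, while disengaged mice keep choosing one side. Together, the trials can suggest repetition. An overall figure can misrepresent the states within it.

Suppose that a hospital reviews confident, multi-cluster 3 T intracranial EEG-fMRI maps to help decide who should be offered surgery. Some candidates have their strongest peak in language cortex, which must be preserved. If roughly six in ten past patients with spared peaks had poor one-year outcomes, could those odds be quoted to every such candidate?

This figure also spans different states:

- All trials correspond to all spared peaks.
- Engaged trials correspond to operations removing no cluster, where failure can be very likely.
- Disengaged trials correspond to operations removing a weaker cluster, which often succeed, perhaps because electrodes mask its true strength.

Expect dilution here, rather than reversal. The quoted odds could deter suitable candidates and falsely reassure others.

Overlay each proposed resection on every significant cluster. Warn of poor outcome only if none would be removed. If the peak stays but some activation goes, call the map indeterminate and decide on other evidence. Results differ among labs, so first check the hospital's past outcomes with these groups separated.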